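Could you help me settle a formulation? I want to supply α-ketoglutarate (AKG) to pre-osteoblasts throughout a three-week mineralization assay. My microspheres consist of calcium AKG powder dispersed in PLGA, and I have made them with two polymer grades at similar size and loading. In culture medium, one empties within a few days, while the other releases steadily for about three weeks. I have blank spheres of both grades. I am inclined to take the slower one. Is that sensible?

Yes, take the slower grade. Choosing by release rate causes trouble when AKG is polymerized with a diol, because each AKG freed then brings a diol molecule with it. In those polyesters, a hydrophobic choice such as 1,10-decanediol can turn a particle meant to promote differentiation into one that suppresses it. Your AKG is a salt physically trapped in PLGA, which hydrolyzes to lactic and glycolic acids. There is no diol to select, so matching release to the length of the assay is reasonable.

1. Use your loading and release measurements to set a short series of doses, allowing for the AKG removed at each medium change.
2. Run untreated wells, blank spheres at the same mass, and free AKG. Include a calcium-matched control, since added calcium can affect mineral deposition.
3. Measure viability and alkaline phosphatase at about one week, and stain for mineral at three weeks.
4. Repeat with independent cultures, and carry forward the lowest dose that reliably improves both differentiation readouts without reducing viability.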